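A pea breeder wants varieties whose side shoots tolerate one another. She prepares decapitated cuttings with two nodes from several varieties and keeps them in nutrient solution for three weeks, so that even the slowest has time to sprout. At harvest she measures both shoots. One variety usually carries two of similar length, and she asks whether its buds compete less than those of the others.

The telling detail is the single measurement after a long wait. Three weeks may be enough for one shoot to dominate, stop elongating and be matched by the bud it had suppressed. The relative growth index, RGI = longer shoot length / sum of both lengths, cannot reveal this history. A hypothetical cutting with shoots of 57 and 3 mm scores 0.95, yet scores 0.53 if the smaller later reaches 50 mm while the larger stands still. The breeder needs to repeat the experiment and establish the order of growth.

1. Measure both shoots daily, keeping each cutting's identity. Include cuttings with one node to see whether late starts or early stops also happen without a rival.
2. Define activation by growth rate. About 2.5 mm/day serves in Arabidopsis, but check which value separates slow from rapid growth in pea. Report the percentage of cuttings with an active bud, and calculate RGI only for these.
3. Plot upper against lower shoot length for every cutting, connecting consecutive days. This is the decisive step. A diagonal means simultaneous growth, a line along an axis means dominance, and a sharp turn from an axis toward the diagonal means sequential growth.
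4. Compare the frequencies of these shapes among varieties. Confirm on length-versus-time curves whether second shoots started only as first shoots slowed.
5. Report the longest shoot's days to activation and maximum growth rate separately, because slowness alone does not establish competition.
6. For sequential cuttings, plot RGI against time and look for a rise and fall. RGI before the leader stops is a useful supplement, although it is not a validated correction.

Sequential growth is known from certain Arabidopsis lines, even in short assays. The cause of arrest and its frequency in pea are unknown. If the plots show no handover, the harvest scores remain useful.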